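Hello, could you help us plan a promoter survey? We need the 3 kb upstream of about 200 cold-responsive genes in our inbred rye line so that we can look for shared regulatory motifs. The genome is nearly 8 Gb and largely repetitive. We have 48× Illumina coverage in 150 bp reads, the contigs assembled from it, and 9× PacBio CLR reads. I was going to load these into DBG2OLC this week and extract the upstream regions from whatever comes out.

Going straight ahead could leave many promoters truncated or absent, biasing your motif search towards genes with few nearby transposons. DBG2OLC relies on contigs to decide which long reads belong together, and rye's collapsed repeats will suggest false partners. I would work in this order.

First, and most importantly, view contig depth against length. Read the single-copy depth from the longest contigs, ignoring the nominal 48×. If it were 26, you would start by keeping depths of 13 to 39 and lengths over 300 bp. Expect to shed most contigs. Upstream sequence removed here can still arrive in the PacBio reads.

Second, assemble reads of 1 kb and longer using `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1 LD 0`. Carry the same contigs into consensus, then polish with Illumina reads, since indels disrupt motifs.

Third, repeat without filtering, because the improvement is not assured in rye. Compare N50, total length, BUSCO recovery and the number of complete upstream regions.

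Finally, search only promoters supported by even depth and properly paired reads.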